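A hasty reader, seeing amyloid clusters lose their activity under an inhibitor of fibril-assisted formation, concludes that fibrils made them. Yet the inhibitor can also neutralise clusters that have already assembled from free protein. The lost activity combines prevention with inactivation, and points to the wrong pathway.

Honey assays invite a similar mistake. Whatever antibacterial activity catalase removes is scored as peroxide's, although the enzyme also lessens inhibition by methylglyoxal, possibly by binding it. In each assay, a reagent with two effects is interpreted as having one.

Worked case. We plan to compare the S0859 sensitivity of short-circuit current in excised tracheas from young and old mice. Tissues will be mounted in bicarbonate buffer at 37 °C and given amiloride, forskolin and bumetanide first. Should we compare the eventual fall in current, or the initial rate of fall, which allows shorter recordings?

Current corresponds to the measured activity, and it too may register a second effect. In human bronchial cultures S0859 causes a small initial rise despite CFTR block. Inhibition by CaCCinh-A01 suggests that calcium-activated chloride channels carry it. Mouse trachea also shows a transient, whose carrier is uncertain. Whereas the earlier errors inflate an effect, this would flatten the initial slope, making tissue with a larger transient seem less sensitive.

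Because the interference passes, compare the eventual fall. If rates are also needed, time the transient in CFTR-blocked tissue of each age, and fit beyond it. Do not assume that CaCCinh-A01 will help: in mouse trachea a transient persists at 30 µM, and the blocker can inhibit the cAMP response. Use it only if a dose removes the former and spares the latter. S0859 can also lower current here after the cAMP response is blocked, so subtract a control trace only if it returns to baseline.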